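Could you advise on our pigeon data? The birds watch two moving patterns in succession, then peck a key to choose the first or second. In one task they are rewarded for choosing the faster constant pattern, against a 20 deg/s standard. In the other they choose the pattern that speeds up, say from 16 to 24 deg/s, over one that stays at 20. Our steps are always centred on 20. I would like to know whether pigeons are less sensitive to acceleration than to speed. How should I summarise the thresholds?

For each bird, fit accuracy against (final speed − 20)/20 in the step task and (test speed − 20)/20 in the constant task, then compare thresholds at one accuracy level.

Your example counts as 0.20, because a pigeon can earn its food simply by telling the final 24 from the other pattern's 20. Counting the whole rise gives 0.40, and dividing that rise by 16 gives 0.50, for exactly the same ability. List the whole rise separately, but claim a disadvantage only if it remains on the first scale.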